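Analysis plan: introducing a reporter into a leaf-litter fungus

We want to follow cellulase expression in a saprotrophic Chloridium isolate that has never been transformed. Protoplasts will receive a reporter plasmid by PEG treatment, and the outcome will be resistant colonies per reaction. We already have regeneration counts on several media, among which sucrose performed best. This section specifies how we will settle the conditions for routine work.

We will choose the buffer sugar by transformant count, because a sugar that supports excellent regrowth can nearly fail during DNA delivery. Mannitol, sorbitol and sucrose, each at 200 g/L in both the sugar-Tris-calcium buffer and PEG solution, will be crossed with 20%, 40% and 60% PEG4000 in triplicate. Protoplast batch, DNA and plating medium will stay constant. Mannitol will be warmed to dissolve and retained despite being near saturation. Limited evidence favours it with 40% PEG in Ilyonectria, but for our isolate it remains a candidate.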